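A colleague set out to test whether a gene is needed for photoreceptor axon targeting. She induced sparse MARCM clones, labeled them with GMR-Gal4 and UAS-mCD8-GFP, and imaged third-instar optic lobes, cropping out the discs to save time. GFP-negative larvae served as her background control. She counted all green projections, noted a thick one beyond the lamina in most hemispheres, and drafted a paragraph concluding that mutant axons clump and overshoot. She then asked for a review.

Images like these arise when recombination removes Tub-Gal80 from some cells, freeing Gal4 to switch on GFP. However, clones are not the only source of signal. With GMR-Gal4, expect Bolwig's nerve, the larval optic nerve, to be labeled despite Gal80. Even a clone-free animal should show one bundle entering the brain and continuing past the lamina. Her thick projection may well be this nerve, and one false projection per hemisphere is a large error with sparse clones.

The scoring should be repeated as follows.

1. Examine unshocked larvae of the full genotype to learn the nerve's appearance. Her GFP-negative control reveals only autofluorescence.
2. Keep clones sparse, but image the whole disc, stalk and lobe so that fibers can be traced.
3. Identify and exclude the nerve first in every stack. It starts near the mouth hooks, crosses the eye-antennal disc without cell bodies there, follows the stalk and ends in the larval optic neuropil. If it is absent, check dissection damage, imaging depth, driver and reporter.
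4. Count only axons connected to GFP-positive cell bodies in the disc.
5. Assign identities with nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5. The latter also marks the nerve, so double labeling alone cannot establish overshooting.
6. Score wild-type clones identically, because a few R2-R5 axons near the nerve normally enter the medulla.
7. Verify that preparations without labeled disc cells score zero. A green nerve alone is no reason to discard a sample, whereas a wholly green photoreceptor field suggests missing Gal80.

Evidence for the nerve's labeling is limited and qualitative, and its cause is untested. The unshocked larvae will show whether it holds in her stocks, and she should repeat that control if she changes driver, Gal80 insertion or stage. Her conclusion stands only if traced mutant axons still differ from wild type.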